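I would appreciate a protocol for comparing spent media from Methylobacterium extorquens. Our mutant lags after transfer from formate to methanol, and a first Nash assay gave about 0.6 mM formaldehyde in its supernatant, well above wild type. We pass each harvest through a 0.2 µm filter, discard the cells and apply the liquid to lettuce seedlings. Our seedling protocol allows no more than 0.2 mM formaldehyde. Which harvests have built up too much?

Carry on with the Nash assay on the filtered medium. External readings become misleading when they are used to infer what bacteria contain, since a mutant can shed formaldehyde freely while staying normal inside. Your seedlings receive only the filtrate, so its concentration is exactly the quantity you need.

1. Grow at least three independent cultures of each strain, with matching medium and starting density. Sample at each time you would consider harvesting.

2. Centrifuge and filter the samples promptly, just as you do for the seedlings, so that cells cannot go on making or consuming formaldehyde. Keep the filtrates capped on ice and assay them that day.

3. Prepare Nash reagent containing 2 M ammonium acetate, 50 mM acetic acid and 20 mM acetylacetone, and protect it from light.

4. Make fresh standards from 0 to 0.25 mM in uninoculated methanol medium, handling the formaldehyde stock in a fume hood. Dilute stronger samples in the same medium. A fivefold dilution should suit your mutant.

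5. Mix equal volumes of reagent and sample or standard in triplicate. Heat the sealed tubes at 60 °C for 10 minutes, cool them and read absorbance at 412 nm.

6. If a filtrate is colored, subtract a sample blank made without acetylacetone. Add a known amount of formaldehyde to one filtrate per strain to confirm recovery.

7. Calculate concentration as blank-corrected absorbance ÷ standard curve slope × dilution factor.

8. Accept harvests that fall clearly below 0.2 mM, and repeat any whose uncertainty overlaps that limit. Reject or dilute the rest, remembering that dilution also lowers everything else in the liquid. If you store a batch, test it again before use.

Should your first reading hold, that mutant harvest is about three times over the limit. Report the results as formaldehyde concentrations in spent medium and choose your harvests directly from them.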